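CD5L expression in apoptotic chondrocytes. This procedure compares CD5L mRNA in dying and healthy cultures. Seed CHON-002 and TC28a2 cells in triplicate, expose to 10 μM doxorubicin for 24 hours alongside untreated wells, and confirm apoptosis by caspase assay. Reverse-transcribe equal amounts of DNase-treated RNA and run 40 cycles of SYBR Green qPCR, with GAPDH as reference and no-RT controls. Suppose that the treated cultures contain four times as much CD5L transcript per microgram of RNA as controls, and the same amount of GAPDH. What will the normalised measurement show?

Your readout is the ratio of CD5L to GAPDH in treated cells, divided by the same ratio in controls, so the first question is whether the reference holds still. Apoptotic cells degrade mRNA, and doxorubicin disturbs transcription, so GAPDH could fall and inflate the apparent induction. A one-cycle shift would double the answer. Here, though, you have specified equal GAPDH per microgram and equal RNA input, which removes that problem.

Detection is the next consideration. CD5L is mainly a macrophage product and may be scarce in chondrocytes. If control wells came up in the mid-to-late thirties, sampling noise or primer dimers could blur or compress the difference. Nothing you describe shows that they will, and a single correct melt peak with Cts inside the assay's linear range would settle it. DNase treatment and the no-RT wells already cover genomic DNA.

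You might also wonder whether the rise is peculiar to doxorubicin, perhaps reflecting DNA damage signalling more than apoptosis itself. That is possible, and the caspase assay cannot distinguish the two. However, it concerns why the transcript rose and has no effect on the ratio you measure. You would need a second, unrelated trigger only if you wanted to claim a general response to cell death.

The normalised measurement should therefore show about a fourfold increase in CD5L in the treated cultures. With amplification efficiencies near 100%, GAPDH Cts will be unchanged and CD5L will cross the threshold about two cycles earlier, giving a ΔΔCt of about −2 and a relative expression of about 4. Calculate this for each line against its own untreated wells, and report it as fourfold higher CD5L mRNA relative to GAPDH in doxorubicin-treated cultures undergoing apoptosis.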